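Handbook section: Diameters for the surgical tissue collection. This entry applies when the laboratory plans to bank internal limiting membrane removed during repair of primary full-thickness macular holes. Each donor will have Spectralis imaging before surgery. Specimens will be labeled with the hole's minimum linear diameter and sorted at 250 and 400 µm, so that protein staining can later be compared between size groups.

Most people would first copy the diameter from the clinic's 19-line horizontal raster. That reads about 50 µm smaller on average than a radial scan, and would sort about one specimen in five differently.

1. Request 24 radial sections before surgery, manually centered on the hole. Horizontal lines likely miss the long axis or the center, and the hole cannot be remeasured once closed.

2. Repeat any decentered scan, because the sections need to cross in the middle of the hole.

3. Select the section where the hole is widest, since that meridian is usually not horizontal.

4. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. This gap is the minimum linear diameter.

5. For donors with only a raster, keep the raw value and flag holes just below a cutoff as possibly larger. A fixed correction is unvalidated.

6. Write the scan mode on every specimen record, so that the two kinds of value stay distinguishable. Form the staining groups from radial values, and list raster-only specimens separately.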